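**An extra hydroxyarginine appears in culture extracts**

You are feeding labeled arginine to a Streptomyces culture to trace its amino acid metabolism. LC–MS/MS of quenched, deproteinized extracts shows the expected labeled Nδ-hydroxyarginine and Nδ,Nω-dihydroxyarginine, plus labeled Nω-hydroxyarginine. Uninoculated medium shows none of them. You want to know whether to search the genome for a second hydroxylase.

Age the extract first. Dihydroxyarginine can decay to monohydroxyarginine nonenzymatically, carrying its label along, and uninoculated medium has none to decay. Analyze a fresh extract with an internal standard and isomer-specific fragments. Hold it at room temperature and rerun it after hours, a day and a week. If the Nω signal builds as dihydroxyarginine disappears, breakdown may explain your extra metabolite. This route rests on limited evidence and does not exclude a second enzyme, so also check whether Nω appears before any dihydroxyarginine just after feeding.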